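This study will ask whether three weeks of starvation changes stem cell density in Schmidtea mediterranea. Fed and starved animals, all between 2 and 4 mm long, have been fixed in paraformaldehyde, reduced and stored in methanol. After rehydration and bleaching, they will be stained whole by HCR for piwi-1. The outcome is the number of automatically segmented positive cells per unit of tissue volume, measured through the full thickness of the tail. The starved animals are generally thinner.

**Preparation.** Poor interior staining would cost the thicker, fed worms more cells and distort the comparison. Every bleached animal will therefore receive DEEP-Clear S1 for 30 minutes at 37°C, which substantially raises both labeling at depth and the intensity of each cell. We will omit proteinase K, because it gives little brightness by itself and no extra benefit with S1.

**Staining.** Hybridization will use 10 nM probes for two hours at 37°C. Four half-hour probe washes will follow at about 23°C, a temperature expected to yield some three times the signal of the usual 37°C. Amplification will run overnight with each hairpin at 60 nM. Washed, post-fixed specimens will go into ProLong Glass. Scale S4 is excluded because HCR fluorescence disappears in it.

**Validation.** Irradiated and no-probe animals will test specificity under the milder washes. Support for this preparation is limited and concerns signal quality, so counting accuracy must be checked separately. With acquisition settings fixed, we will plot intensity by depth and compare manual and automated counts in the deepest planes of both groups.

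**Analysis.** Densities will be compared only after those checks, with each animal as one replicate.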